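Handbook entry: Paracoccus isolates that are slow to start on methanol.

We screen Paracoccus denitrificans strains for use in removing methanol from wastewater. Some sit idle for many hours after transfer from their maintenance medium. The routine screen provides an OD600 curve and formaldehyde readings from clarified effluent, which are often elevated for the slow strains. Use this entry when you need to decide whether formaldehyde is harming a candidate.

Measure formaldehyde in the cells themselves, and track survival in the same samples. An idle strain may put several times more into the effluent than the reference strain while remaining viable and normal inside. Effluent can therefore mislead even when it tracks the delay.

1. Start candidate and reference near OD600 0.2, because idle cultures will not generate the biomass you need. Match lanthanide levels, which can affect internal peaks.
2. Withdraw more than 5 mL every two to three hours through the delay, so that you catch early peaks.
3. Record OD600 and count colonies, because turbidity includes dead cells.
4. Spin 5 mL at 16,000 × g without delay. Collect all the liquid for Nash and formate assays, since any left behind will count as cell contents.
5. Suspend the pellet in 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl. Record the volume, keeping it small enough that the reference clearly exceeds the blank.
6. Bead-beat five times for one minute to open the cells, with two minutes on ice after each round to limit heating. Spin out debris.
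7. Mix 50 µL of extract with 50 µL of 34 mM Purpald in NaOH, in triplicate. After 20 minutes, develop the color with a fixed volume of 33 mM sodium periodate. Read at 550 nm against fresh 0.1–100 µM standards.
8. Correct for dilution by multiplying by suspension volume and dividing by total cell volume, which is cell number times mean cell volume from microscopy.

Flag likely toxicity when an internal excess accompanies declining counts. Flag likely carbon loss when contents and counts are normal but effluent formaldehyde and formate are high. These patterns are correlations from a few Methylobacterium mutants, so establish the reference strain's own time course and check spike recovery in Paracoccus extracts.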